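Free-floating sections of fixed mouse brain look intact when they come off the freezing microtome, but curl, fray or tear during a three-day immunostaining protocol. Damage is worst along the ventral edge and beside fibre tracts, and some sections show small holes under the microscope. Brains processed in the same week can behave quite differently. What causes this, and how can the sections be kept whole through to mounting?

The likeliest cause is uneven or insufficient fixation. Perfusion quality varies between mice, and underfixed tissue cuts well while frozen but falls apart over days in detergent. Perfuse with a brief PBS flush and 30 to 50 ml of fresh 4% PFA, then postfix overnight at 4°C.

The holes suggest ice damage as well. Leave brains in 30% sucrose until they sink, usually two days, give them another day, and freeze quickly with powdered dry ice. Handling then tears the weak spots, particularly ventral surfaces nicked during dissection.

To tell these apart, mount one section straight off the knife. Holes already present point to freezing. Then run neighbouring sections through the protocol with and without an extra 20 to 30 minutes in 4% PFA, followed by thorough washing. If the refixed ones survive, fixation is the problem, and you can rescue your remaining sections that way, provided the antigen tolerates it.

Cut at 40 to 50 µm, use mesh inserts for washes, keep Triton at 0.1 to 0.2%, and do long incubations at 4°C with gentle rocking. For mounting, float sections onto a submerged slide in PBS, guiding them with a soft brush.

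If a brain is still too fragile, dry its sections onto charged slides and stain them there, allowing longer for antibody penetration.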